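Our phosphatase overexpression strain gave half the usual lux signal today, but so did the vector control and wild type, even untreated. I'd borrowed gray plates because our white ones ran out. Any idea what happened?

It's almost certainly the gray plates. White wells reflect much more light toward the detector, while gray ones absorb some of it, so a twofold loss is quite plausible. The same drop in every strain, including untreated wild type, is just what a plate change would produce, and gives you no reason to suspect the phosphatase.

Today's data are probably usable as long as your dimmest samples are comfortably above the medium blanks. Subtract the blank, divide by OD, and express each value relative to the matching control on the same plate. Those ratios should agree with earlier runs. Just note the plate type and don't pool the raw counts with white-plate data.

To confirm it, split one glowing culture between a gray and a white plate when you can get one, and read equal volumes back to back with the same settings. If they unexpectedly match, check the reader's gain, integration time and read height, then temperature and shaking, since lux is sensitive to both heat and oxygen.

In the meantime, gray plates are fine to use and generally give less crosstalk between wells. If weak samples are getting close to background, increase the integration time two- to fourfold, and stick to one plate type within each experimental series.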